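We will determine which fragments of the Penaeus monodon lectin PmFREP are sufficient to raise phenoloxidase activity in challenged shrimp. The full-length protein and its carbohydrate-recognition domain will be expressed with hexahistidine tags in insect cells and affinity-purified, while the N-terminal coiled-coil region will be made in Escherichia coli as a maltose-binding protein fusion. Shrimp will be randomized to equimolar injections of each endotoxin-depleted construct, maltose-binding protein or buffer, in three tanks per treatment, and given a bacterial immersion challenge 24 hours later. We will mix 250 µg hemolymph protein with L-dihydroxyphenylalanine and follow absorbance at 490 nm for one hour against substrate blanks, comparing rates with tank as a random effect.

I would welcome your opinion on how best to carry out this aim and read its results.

Your readout is dopachrome formed from L-DOPA, so it reports whatever oxidizes that substrate in the sample. Substrate blanks cover spontaneous oxidation, but hemocyanin, which makes up most hemolymph protein, can contribute some activity, and handling can activate prophenoloxidase. To mimic a response, these would have to differ by treatment, which is unlikely to be a large effect with equal protein loading and uniform collection. Phenylthiourea can confirm copper enzyme activity, although it won't exclude hemocyanin.

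If none of the fragments worked, you would still see activity from injection and bacterial challenge, but it would match the controls. Residual peptidoglycan could stimulate the cascade despite endotoxin depletion. That is most plausible for the E. coli product, and similarly prepared maltose-binding protein should reveal any substantial contribution.

The isolated carbohydrate-recognition domain might also misfold and appear inactive. However, fibrinogen-related domains generally fold as independent units, and secretion from insect cells supports their disulfide formation, so gross misfolding is not the likely outcome. Size-exclusion chromatography and a calcium-containing ligand-binding assay would give reasonable assurance. Even a folded domain may lose avidity without the coiled coil, but that would be a real finding about its sufficiency.

I would go ahead as designed. Sample at a fixed time after challenge, keep hemolymph cold, process it identically, and fit the linear part of each trace. Compare the full-length protein and recognition domain with buffer, and the coiled-coil fusion with maltose-binding protein. A fragment that exceeds its control is sufficient to raise hemolymph phenoloxidase activity in challenged shrimp, though it need not activate the cascade directly. If the full-length protein works and a well-behaved fragment does not, read that fragment as insufficient at this dose and time, within its confidence interval. If only the full-length protein works, the likeliest reading is that recognition and oligomerization are needed together.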